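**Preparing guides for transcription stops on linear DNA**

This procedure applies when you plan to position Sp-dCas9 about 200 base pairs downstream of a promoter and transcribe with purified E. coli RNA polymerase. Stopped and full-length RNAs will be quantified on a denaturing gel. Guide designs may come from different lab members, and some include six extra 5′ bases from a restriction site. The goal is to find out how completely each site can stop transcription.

Leave unpaired 5′ bases off your guides, and add a short inverted repeat when you need a stronger block from the PAM-distal side.

1. **Find which end polymerase meets.** Arrange for it to meet the PAM-proximal end if possible. An ordinary guide stops nearly everything there, and a six-base tail makes no detectable difference.

2. **Remove restriction-site leftovers from PAM-distal designs.** Six unpaired bases increase read-through from this side, so identical targeting sequences do not guarantee equal blocking. Do not assume a shorter leftover is safe. You may disregard bases confirmed to be trimmed before loading.

3. **Decide whether a plain guide is sufficient.** Expect about 40% read-through, or about 70% with GreB, which restarts stalled polymerase.

4. **Build the stronger guide if needed.** Take the first six or seven bases of the plain guide and add their reverse complement to its 5′ end. Read-through falls to roughly 10% without GreB. The likely reason is that the extension pairs with the displaced strand and bridges the DNA bubble.

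5. **Verify each new site.** The tail penalty and repeat benefit are established for one Sp-dCas9 target, with purified E. coli polymerase and no GreB. Compare the plain guide with the repeat guide and any tailed guide you need to keep. Use replicate single-round reactions, matching occupancy, transcription time and GreB, because each can alter yield.

6. **Include no-dCas9 and PAM-proximal controls.** The first defines unblocked yield. If the second fails to block, check binding before interpreting anything else.

7. **Choose from the full-length yields.** A comparison in which neither guide blocks says nothing about the tail. A rise confined to the PAM-distal orientation reveals a tail problem, though not its mechanism, so drop the tail or reverse the target. Keep a tail when tailed and plain yields agree within your tolerance and both lie well below the no-dCas9 yield. Use the repeat wherever it gives the tighter stop you need.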